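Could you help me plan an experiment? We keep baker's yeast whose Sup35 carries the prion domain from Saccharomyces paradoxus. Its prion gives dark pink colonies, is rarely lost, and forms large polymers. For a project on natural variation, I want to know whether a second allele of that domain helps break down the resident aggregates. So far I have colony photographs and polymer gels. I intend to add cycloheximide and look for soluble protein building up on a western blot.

Dark pink colonies, stable inheritance and large polymers suggest a weak, slowly fragmented variant. Such aggregates capture monomer faster than they release it, so your control's soluble band will probably fade after cycloheximide. An effective allele might only prevent that fading, with no buildup to see. Here is my plan.

1. Build strains carrying the same variant, with either two resident copies or one resident and one test copy. Match total expression.
2. Pilot the control strain, starting at about 100 minutes, and adjust the timing. Support for this approach is limited to one mutant across several Sup35 variants and a kinetic model, so your hybrid needs its own baseline and Hsp104 control.
3. Grow at least five replicates per strain to log phase. Sample each, divide it between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride to inhibit Hsp104, and sample after your chosen interval.
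4. Quantify soluble protein by gel entry after 2% SDS at 53°C, checking that your polymers survive this. Boil a portion for total protein. If you use centrifugation, show that the supernatant signal is monomeric, as shrinking aggregates may stay there.
5. Work out R = soluble after / soluble before throughout.
6. Make the deciding comparisons. The test strain's R must be significantly above the control's without guanidine, and guanidine must significantly reduce it. A control that falls, a test strain that stays flat, and a fall restored by guanidine would be a positive result. The restored fall argues against mere failure to incorporate. Use the guanidine-treated control to judge the drug's general effect.
7. Confirm on semi-denaturing agarose gels that cycloheximide shortens polymers and that they are larger when guanidine is present.

Your colonies may stay pink even if the allele works, so don't require curing. If the comparisons are negative, try a greater proportion of the test allele. If positive, report enhanced resolubilization as an inference, leaving its rate and net clearance open.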